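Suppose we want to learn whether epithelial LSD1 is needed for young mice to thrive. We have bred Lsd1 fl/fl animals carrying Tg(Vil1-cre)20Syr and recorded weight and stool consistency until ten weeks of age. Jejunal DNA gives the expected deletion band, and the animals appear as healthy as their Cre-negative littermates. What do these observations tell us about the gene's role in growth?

Begin with how the lining is made. Each crypt renews its own patch, so a crypt missed by Cre goes on making normal tissue.

Let e be the fraction missed, and let m be the function of mutant tissue relative to normal. In a simple illustrative model, total capacity is:

C = e + (1 − e)m.

Growth suffers only when C falls below the animal's needs. Normal weight can therefore mean either that m is high or that e is large enough. PCR cannot separate these possibilities, since partial deletion also yields a band. Only as e approaches zero does C reduce to m, the quantity we wanted.

With this driver and Lsd1, expect e of roughly 0.1 to 0.4. Our mice thus show only that partial loss is tolerated. We should rebreed with JAX 021504, expecting full deletion, slow weight gain and diarrhea.

Before expansion, stain several knockouts for LSD1 on duodenal, jejunal, ileal and colonic Swiss rolls, confirming positive stroma. Estimate e as positive crypts divided by scored crypts, per segment and mouse. Because the safe level is unknown, require nearly zero, both then and at the endpoint.

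The compensation in this model is unproven and results across laboratories are mixed, so measure e in your own colony.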